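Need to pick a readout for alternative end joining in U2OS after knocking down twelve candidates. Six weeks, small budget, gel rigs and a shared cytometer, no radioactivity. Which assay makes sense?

I'd use the EJ2-GFP reporter, ideally in the established U2OS line from Jeremy Stark's lab. Microhomology-mediated repair of an I-SceI break restores GFP, making twelve candidates cheap to screen by cytometry. Request it now, since making your own line would consume your six weeks.

- Reverse transfect 10 to 20 nM siRNA in 12-well plates, introduce I-SceI plasmid 48 hours later, and read GFP after another 72 hours.
- Include non-targeting siRNA, a no-I-SceI control, and CtIP or POLQ knockdown as a positive control.
- Expect around 1% positive cells or fewer, so collect 50,000 to 100,000 events and normalize to transfection efficiency.
- Check cell cycle profiles for hits, because G1 accumulation reduces resection and can mimic a repair defect.

Allow two weeks for setup, two for three staggered replicates, and two to confirm hits with independent siRNAs and knockdown measurements. Fixing cells in 2% paraformaldehyde lets you work around cytometer bookings.

If the line can't arrive within ten days or so, transfect a linearized plasmid whose terminal microhomologies create a restriction site when used for joining. Recover it after 24 to 48 hours, amplify the junction, digest, and quantify the cut fraction on a gel. This is also the better choice if cytometer time is scarce, though it measures repair outside the chromosome.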